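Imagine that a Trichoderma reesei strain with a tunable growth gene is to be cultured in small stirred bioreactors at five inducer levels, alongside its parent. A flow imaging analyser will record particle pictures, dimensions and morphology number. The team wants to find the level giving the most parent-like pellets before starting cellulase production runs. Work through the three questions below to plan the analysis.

A hasty reading would take an unchanging morphology number to mean that induction restores nothing.

Question 1. Why might that be wrong?

The score rises as aspect ratio falls, drops as solidity falls, and ignores uniform enlargement. These effects conceal partial recovery in a shake-flask Aspergillus niger mutant. For Trichoderma in stirred vessels, the same concealment is only a possibility to test.

Question 2. Which comparison would expose it?

Plot diameter, area, aspect ratio, solidity and pelleted share of fungal area individually, against the parent at every level. Look for gaps that narrow while the score holds steady.

Question 3. What should the team do if pellets become rounder but less solid?

They should consult the pictures. One reasonable attempt is to view about 20 correctly segmented pellets per strain and level blind, then remeasure solidity after trimming fringes with one core-sparing setting. A worse fringe or an enduring fall counts as a defect. If the fringe is more parental and the fall disappears, they should set solidity aside and start cellulase runs at the level nearest the parent in diameter, aspect ratio and pelleted share.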